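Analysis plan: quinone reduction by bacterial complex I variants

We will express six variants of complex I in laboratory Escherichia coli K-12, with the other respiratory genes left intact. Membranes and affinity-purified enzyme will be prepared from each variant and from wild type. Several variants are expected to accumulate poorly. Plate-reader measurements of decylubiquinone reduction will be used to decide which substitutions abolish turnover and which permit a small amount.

The primary outcome will be the rate with 200 µM deamino-NADH (dNADH) and 200 µM decylubiquinone, including for purified samples. E. coli has an alternative dehydrogenase, NDH2, that uses NADH but essentially not dNADH. With NADH, it could make an inactive variant seem active and inhibitor-resistant. Carryover through our purification is unknown, so parallel NADH wells will test each preparation.

Both donors will be assayed with and without piericidin A, at a concentration verified to inhibit wild type fully. Activity in µmol/min/mg will equal the absolute slope of A340 minus A380 per minute, divided by (4.81 mM⁻¹ cm⁻¹ × path length in cm × protein in mg/mL).

Inhibited wild type with dNADH will define background. Variants matching it and unaffected by piericidin will be reported as having no detectable activity. Rates clearly above it despite inhibitor will prompt titration.

Complex I content will be reported separately from the dNADH:APAD⁺ flavin-site reaction. Only rates already shown to exceed background will be normalized, because correcting for one-quarter content would quadruple background too.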